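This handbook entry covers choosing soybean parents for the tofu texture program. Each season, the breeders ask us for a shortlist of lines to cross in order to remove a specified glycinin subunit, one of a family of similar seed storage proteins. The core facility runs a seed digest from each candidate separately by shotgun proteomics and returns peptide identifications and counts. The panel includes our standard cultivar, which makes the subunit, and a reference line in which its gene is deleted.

Shortlist parents using both coverage of the subunit's distinguishable sequence and the strength of its peptides. Lines without the gene can still give several unique peptides, so a two-peptide rule may discard the best parents, and waiting for zero peptides may leave the shortlist empty.

1. Discard peptides shared with other glycinins and map the rest onto the mature subunit. Shared peptides cannot tell you which protein supplied them.

2. Mark every residue covered by an exclusive peptide in any line. Calculate each line's coverage as 100 × its exclusively covered residues / all marked residues. The facility's coverage figure usually includes shared sequence, so it cannot substitute.

3. Pick non-overlapping exclusive peptides along the marked region and compare each across lines. A real subunit is strong along its length, while background is sparse and faint. Use the deletion line to gauge background, which varies between laboratories.

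4. Graph coverage against mean count for those peptides, and draw cutoffs between the two clusters. Borrowed thresholds do not transfer. If there is a continuum, no clear positive or too few peptides to span the region, give the breeders abundances only.

5. Reject lines with strong, nearly complete coverage, and shortlist those with patchy traces. Hold back anything intermediate or discordant, because strong signal over only part of the subunit may mean a divergent allele, truncation or fusion.

6. Run the same checks on an abundant glycinin expected in all lines. If it drops too, a poor run or light loading may be imitating a useful parent.

7. Sequence the locus in shortlisted lines before crossing. This scoring has been checked on very few proteins, and it cannot distinguish gene loss from very low expression.

8. If the facility switches to tandem mass tags, stop scoring coverage, because negatives pooled with positives can show almost every peptide. Put the deletion line in each batch, compare peptide intensities against it, and keep the independent confirmation.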